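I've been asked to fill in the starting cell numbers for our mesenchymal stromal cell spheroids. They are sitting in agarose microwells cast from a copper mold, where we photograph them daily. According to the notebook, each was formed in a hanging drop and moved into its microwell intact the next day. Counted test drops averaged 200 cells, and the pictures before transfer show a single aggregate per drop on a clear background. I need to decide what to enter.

The copper mold would matter if we had seeded loose cells into those wells, since walls damaged during demolding can hold some back for days. But these spheroids assembled in hanging drops and met the agarose only afterward. No gel wall stood between the cells and their aggregate, and the drop pictures show nothing left over. The usual entry is therefore right. I'll record about 200 starting cells, based on delivery, add the standard deviation and number of test drops, and note the transfer time. No wall count or deduction is needed.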